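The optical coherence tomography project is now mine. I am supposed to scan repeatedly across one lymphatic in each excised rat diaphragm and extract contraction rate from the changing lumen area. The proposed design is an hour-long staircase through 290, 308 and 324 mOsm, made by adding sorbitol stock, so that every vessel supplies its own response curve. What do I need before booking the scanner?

A quick staircase would credit osmolarity with slowing caused by sorbitol itself. Sorbitol lowers frequency dose-dependently in this tissue even at constant osmolarity, and each of my steps would raise the dose. Better imaging cannot separate the two.

I'll use mannitol, with salts and glucose identical throughout. I can't simply inherit our glucose concentration, either, because 23 mM slows mouse popliteal lymphatics relative to 5 mM. I'll compare ours with about 5 mM and equilibrate at a level that doesn't depress the rate. The base must be dilute enough to reach 290 mOsm by leaving out mannitol, since getting there by removing NaCl nearly stops these vessels.

The hour also has to go. Limited bench experience says that frequency turns inconsistent after about 20 minutes in mannitol, so I'll build the curve across specimens and compare peak and late rates with baseline and time-matched controls.

I'll book 19-minute runs: five minutes to settle, five of baseline at 308 mOsm, and nine in a single osmometer-checked test bath.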